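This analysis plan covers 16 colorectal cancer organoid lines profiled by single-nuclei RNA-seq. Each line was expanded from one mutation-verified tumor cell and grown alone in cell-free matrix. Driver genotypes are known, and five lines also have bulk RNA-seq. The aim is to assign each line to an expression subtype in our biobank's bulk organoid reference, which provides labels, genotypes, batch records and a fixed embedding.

**Choice of input.** Summing all nuclei can mislead when a specimen contains stromal, immune or adjacent normal cells. Their share of recovered nuclei may differ from their share of bulk RNA, and they can shift a tumor toward the wrong subtype. Such specimens call for a primary profile of neoplastic nuclei only. These lines, however, each descend from a single tumor cell and were grown alone. There are no normal cells to remove, so we will sum all nuclei as usual.

**Procedure.**

1. We will sum raw counts from every nucleus passing quality control in each line. We will not integrate across donors, since that can erase genotype differences.
2. Profiles will be quantile-normalized to the reference's log-scale distribution.
3. Nuclear and bulk measurements still differ, so we will correct for platform. Each reference gene will be fitted against batch and driver genotype, with ungenotyped samples weighted zero. Its offset, mean(observed − reference expectation for that genotype) across our lines, will be subtracted from every profile.
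4. We will retain the variable genes that defined the reference clusters. Missing genes will take the mean of the 15 nearest bulk samples by cosine distance.
5. Genes will be centered consistently with the reference. Each line will then be projected into the fixed embedding and assigned the subtype of its labeled neighbors.

**Verification.** Transferring bulk labels to nuclear data has worked unevenly across laboratories, so the analyst should confirm that the five paired lines fall near their own bulk profiles. All calls will be checked against subtype markers and centroid correlations. Lines with few nuclei will be resampled and left unassigned if their labels are unstable. Agreement with genotype will not count as independent confirmation, because the correction uses it.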